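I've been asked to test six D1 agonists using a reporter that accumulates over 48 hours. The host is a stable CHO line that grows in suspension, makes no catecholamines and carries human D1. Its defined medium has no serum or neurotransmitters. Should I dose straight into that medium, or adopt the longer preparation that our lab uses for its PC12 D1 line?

An introduced receptor with a slow readout gives me pause. If a culture furnishes its own stimulus, signal builds in the controls and whatever I add looks weaker than it is. PC12-derived D1 cells have this trouble: even after selection they grow neurites without agonist, apparently driven by their own dopamine. That is why they are grown with haloperidol to block the receptor, then washed and assayed with reserpine to deplete the transmitter.

But the loop needs a source of ligand. Dopamine is a catecholamine, so these CHO cells make none, and the medium brings none. Reserpine would have no dopamine to deplete.

I'll take the direct route: grow the cells as usual, add each dilution series alongside matched vehicle, and subtract the vehicle signal at 48 hours.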